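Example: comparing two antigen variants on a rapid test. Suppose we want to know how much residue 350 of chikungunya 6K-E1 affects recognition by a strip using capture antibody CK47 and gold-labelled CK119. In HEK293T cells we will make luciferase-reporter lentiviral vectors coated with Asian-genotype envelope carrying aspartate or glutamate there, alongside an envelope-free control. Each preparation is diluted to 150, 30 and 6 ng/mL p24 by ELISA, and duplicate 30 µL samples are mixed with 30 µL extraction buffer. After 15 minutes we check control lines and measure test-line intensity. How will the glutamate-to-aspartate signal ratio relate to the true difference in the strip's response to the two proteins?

Your ELISA matches capsid while the strip detects E1, so the comparison depends on both preparations carrying similar E1 per unit of p24. If glutamate improved envelope expression or incorporation, that would look like better recognition. To mimic a severalfold effect, though, it would have to change E1 content severalfold. This is a conservative exchange between residues found in naturally circulating viruses, in an otherwise identical envelope. One methylene group can readily disrupt an antibody contact, but is much less likely to alter assembly that much. Unequal loading mainly matters if your difference is small.

The handling could also affect the antigen. Any detergent in the extraction buffer will release E1 from membranes and may alter epitope exposure, while plastic and nitrocellulose can adsorb some protein. The variants have the same charge and nearly identical chemistry, so losses should be similar, and a different response in that buffer is part of the strip performance you want to measure. Medium components are shared, and your envelope-free control will show whether they produce a line.

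Finally, gold-line intensity is proportional to antigen over only a limited range. Saturation would compress the ratio, while a line near background would make it unstable. Your samples contain 4.5, 0.9 and 0.18 ng of p24, and that 25-fold span should reveal either limit. The control line confirms flow but says nothing about linearity.

I would expect the background-subtracted glutamate-to-aspartate ratio to give the right direction and approximate size of the true difference, using dilutions where both signals are measurable and still rise with dose. If one variant gives no line, report a bound on the ratio. For a difference below roughly twofold, check E1 loading with an antibody unaffected by residue 350 before attributing it to recognition.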